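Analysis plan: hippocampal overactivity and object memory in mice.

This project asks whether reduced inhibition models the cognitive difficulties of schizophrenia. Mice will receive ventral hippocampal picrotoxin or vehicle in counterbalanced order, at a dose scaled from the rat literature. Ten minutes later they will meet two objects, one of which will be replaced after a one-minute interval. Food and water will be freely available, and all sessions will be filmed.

A quick comparison of preference scores could label seizure-related behaviour as amnesia. In rats, the nominally subconvulsive 150 ng per side can provoke signs in most animals and reduce sampling. Neither 100 ng nor stress-free conditions guarantee protection. Evidence varies between laboratories and may not transfer to mice, so the experimenter must pilot doses, lowering them if signs appear.

**Monitoring.** From infusion onward, we will log shakes, facial twitches, wild running, clonus and postural loss, reporting every mouse. Nonconvulsive seizures remain possible without electrophysiology.

**Exclusions.** We will remove mice that convulse or explore for under 5 seconds in either phase.

**Analysis.** We will first compare sample exploration and line crossings. We will then compare (novel − familiar)/(novel + familiar) between treatments, test the treatment-by-object interaction, and plot impairment against milder signs.

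**Regional controls.** Dorsal and ventral groups will receive counterbalanced muscimol, because dorsal inactivation can impair recognition after just one minute.

**Interpretation.** A memory claim requires impairment without signs or reduced sampling. Otherwise, we will report impaired novelty preference, naming both as leading explanations.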